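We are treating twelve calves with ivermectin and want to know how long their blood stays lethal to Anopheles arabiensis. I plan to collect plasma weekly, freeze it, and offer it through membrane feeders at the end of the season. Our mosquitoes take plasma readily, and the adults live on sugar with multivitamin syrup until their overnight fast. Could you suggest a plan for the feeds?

Add fresh, compatible red cells to a hematocrit of 0.35, making meal concentration 0.65 times plasma concentration. At equal ivermectin levels, plasma kills fewer An. dirus but more An. minimus than whole blood, so you cannot borrow even the direction of a correction. Check reconstituted against fresh blood at matched, partly lethal concentrations.

Stop vitamins 48 hours after emergence, then give 10% sucrose. This appears to help control survival, whereas longer supplementation can inflate the LC50. The evidence comes from other species, so include a sucrose-only group to check yours.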